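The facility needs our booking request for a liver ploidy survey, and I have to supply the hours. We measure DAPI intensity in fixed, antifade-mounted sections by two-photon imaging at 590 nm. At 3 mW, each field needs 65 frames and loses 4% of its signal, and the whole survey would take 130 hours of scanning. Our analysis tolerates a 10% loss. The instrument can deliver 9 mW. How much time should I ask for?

The hours depend on whether 9 mW is usable. Cubic bleaching would predict nearly 12% loss and rule it out. But fixed DAPI's bleaching exponent seems to be at most 2, against about 1.7 for signal. Equal-count bleaching then rises by at most 3^(2−1.7), or 1.4 times. If saturation limits the signal gain to fivefold, it could rise 9/5 times, giving about 7% loss. I will provisionally request 26 scanning hours, plus setup. These exponents are weakly established, so I will first measure signal and fading at three powers on spare sections.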